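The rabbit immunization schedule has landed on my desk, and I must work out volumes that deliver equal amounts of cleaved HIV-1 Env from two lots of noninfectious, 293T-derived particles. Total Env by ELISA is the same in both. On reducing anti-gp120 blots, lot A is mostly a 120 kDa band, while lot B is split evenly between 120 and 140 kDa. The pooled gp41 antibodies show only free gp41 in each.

Equal volumes could underdose the lot B animals. Its upper band is probably uncleaved gp160, which pooled antibodies can miss despite staining free gp41. I will confirm our strain has the 2F5 epitope, then blot with that membrane-proximal external region antibody at 2 µg/ml, alongside gp160 and Env-free controls. Even faint specific staining at 140 kDa, with none at 120, supports precursor, and PNGase F and lectin blots can corroborate it. If it holds, I will dose on total Env multiplied by lower/(lower + upper), estimated from unsaturated anti-gp120 signals.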